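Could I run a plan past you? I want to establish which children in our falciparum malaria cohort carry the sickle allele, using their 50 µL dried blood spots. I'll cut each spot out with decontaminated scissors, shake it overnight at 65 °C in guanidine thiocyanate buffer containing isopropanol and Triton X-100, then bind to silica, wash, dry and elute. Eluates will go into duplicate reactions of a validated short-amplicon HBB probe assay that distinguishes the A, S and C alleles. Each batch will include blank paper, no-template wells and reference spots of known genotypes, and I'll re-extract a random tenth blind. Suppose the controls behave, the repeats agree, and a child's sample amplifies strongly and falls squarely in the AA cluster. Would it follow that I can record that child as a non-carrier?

What I need to find is a way for a child with a sickle allele to give a strong, clean AA signal. These spots differ from healthy reference blood in potentially containing parasites, fewer red cells and, occasionally, transfused blood, so I would check whether any of those could hide one allele.

Parasite DNA adds background but offers no human HBB target. Haem and residual guanidine can inhibit PCR, yet silica washing should remove most of them, and strong amplification argues against meaningful inhibition. Both alleles also share the same short amplicon, so poor recovery or fragmentation during the overnight heating should affect them alike. Isopropanol and Triton are compatible with lysis and silica binding. Random loss of one allele matters when only a few templates enter the reaction, which does not fit a strong signal in duplicate.

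Transfusion deserves more thought, because children with severe malaria often receive blood. Donor red cells could mislead a haemoglobin protein test, but they have no nuclei. This assay reads mainly the child's white cells, and surviving donor leukocytes would ordinarily be too few to erase the S signal of a heterozygote. Similarly, carryover from scissors would have to overwhelm the child's own DNA, which is implausible with decontamination and clean paper blanks.

A rare variant under a primer could silence one chromosome, and repeats would reproduce that error. However, it would have to lie on the chromosome carrying S, and nothing here suggests that in a validated assay. A deletion or beta thalassaemia allele could also be present in someone called AA, but neither would make that child a sickle carrier.

Under the conditions you describe, I would go ahead as planned and record the child as a non-carrier of the sickle allele. I am highly confident in that reading. The remaining risk of a false AA call seems very small, and none of these possibilities justifies an additional test or a different extraction.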